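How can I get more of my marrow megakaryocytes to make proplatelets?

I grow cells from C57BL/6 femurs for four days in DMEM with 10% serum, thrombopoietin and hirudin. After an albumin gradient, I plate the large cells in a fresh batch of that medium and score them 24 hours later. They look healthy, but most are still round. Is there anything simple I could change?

Proplatelets form almost exclusively in G1, and removing serum appears to hold mature megakaryocytes in that phase, so your fresh growth medium probably lowers the yield. Keep serum for the four days of maturation. Straight after the gradient, wash gently without serum and resuspend in warm, serum-free DMEM. More cells should extend proplatelets within 24 hours, even without the hirudin that marrow cells usually need. Results are mixed between labs, so split three independent preparations between both media, keeping thrombopoietin equal, and compare percentages, absolute counts and viability.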